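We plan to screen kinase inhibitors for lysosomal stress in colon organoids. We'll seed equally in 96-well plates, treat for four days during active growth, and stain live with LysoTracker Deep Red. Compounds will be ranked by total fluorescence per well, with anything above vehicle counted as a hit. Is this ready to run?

Your wells start equal, but will finish with different amounts of the material you are summing over. Whenever an incidental quantity feeds a score, the ranking partly sorts by that quantity. Gene-silencing hairpins suffer this way: those aimed far from a reporter's fluorescent gene can leave more light and look weak, possibly because translation continues after cutting.

Your extra quantity is living tissue. Vehicle wells keep growing, so a compound that both stresses and arrests cells could score below them and be discarded.

In drug-treated prostate cancer spheroids, total Deep Red is effectively a viability readout. It labels the living outer layers and declines with dose in step with ATP, while arrest raises mean intensity only slightly. I suspect your organoids will behave similarly, so run a pilot dose series first. Add a caspase-3/7 probe with the drugs, stain afterwards with 20 nM dye, and read at a fixed time once uptake levels off. Record area, mean and total fluorescence, then ATP in the same wells. If total and ATP fall together, with EC50s within about twofold, drop your hit rule and report the total as viability.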